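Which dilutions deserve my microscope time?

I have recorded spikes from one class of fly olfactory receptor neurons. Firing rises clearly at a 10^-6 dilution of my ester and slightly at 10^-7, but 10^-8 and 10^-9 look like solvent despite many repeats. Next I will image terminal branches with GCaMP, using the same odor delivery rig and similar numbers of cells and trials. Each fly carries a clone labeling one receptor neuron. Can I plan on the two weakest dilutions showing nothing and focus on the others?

Yes, spend your time on 10^-7 and stronger, and expect no detectable response at the two weakest dilutions.

An electrode null becomes a poor guide when imaging collects light from dozens of similarly tuned axons in one glomerulus. Each trial then pools many tiny rate increases, while independent fluctuations in spontaneous firing partly cancel. Detectability can reach d′ = Δr√N/σ, where Δr is the rate increase, σ is one neuron's trial-to-trial standard deviation, and N is the number of labeled axons.

Your clones label one neuron, so N is 1. Its neighbors still converge on the glomerulus, but they contribute no GCaMP signal. You will sample about as many neurons and trials as you did electrically, with optical noise added, so the spike curve is a sensible basis for planning.

Draw a region around the labeled arbor, calculate ΔF/F, and average repeats within each fly. Interleave solvent trials and check that responses grow with concentration. The signal at 10^-7 may be marginal, so include a strong stimulus to confirm that each preparation responds.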